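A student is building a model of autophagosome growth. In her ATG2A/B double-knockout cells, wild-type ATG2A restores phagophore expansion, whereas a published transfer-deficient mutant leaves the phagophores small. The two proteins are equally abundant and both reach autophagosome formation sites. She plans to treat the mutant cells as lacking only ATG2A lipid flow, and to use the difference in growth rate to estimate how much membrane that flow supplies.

**Question 1. Can the difference in growth be assigned to lipid flow?**

It cannot yet. ATG2A also tethers membranes, and several transfer-deficient mutants have been reported to tether poorly. Normal abundance and localisation do not exclude this, because a protein can arrive at one membrane and fail to catch the other. Her subtraction would credit transfer with any growth lost through weaker tethering. The reported defects rest on one brief, unquantified in vitro observation, so she needs evidence about her own mutant.

**Question 2. What should she do before fitting the model?**

She should look for tethering measurements on that exact mutant under relevant conditions. Failing that, she should compare how well purified mutant and wild type recruit fluorescent liposomes to bead-bound membranes. She must titrate the proteins, since saturation can conceal a defect, and include a no-protein sample, since native vesicles can bind liposomes unaided.

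She should then measure transfer with matched lipids, vesicle sizes and partners, including any WIPI4 or membrane-anchored LC3B, which enhance both activities. Donors typically carry 2% each of NBD- and rhodamine-labelled lipid, and NBD fluorescence is divided by its value after detergent. This assay alone is insufficient, because poor tethering also lowers transfer.

On beads, she should correct for bound donor using R = (dequenching dye signal − bleed-through) / quencher-channel signal, divided by R without protein. Values above one indicate dequenching beyond binding. If she measures lipid retained after washing, she must check that the tether washes off and confirm transfer by dequenching.

**Question 3. How does the outcome affect the model?**

Intact tethering with loss of transfer and rescue supports modelling growth as dependent on transfer. If tethering is impaired or untested, she can describe the difference only as growth that depends on the mutated residues. Imaging more cells will not separate the two activities, and a tethering defect would not show that transfer is dispensable.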